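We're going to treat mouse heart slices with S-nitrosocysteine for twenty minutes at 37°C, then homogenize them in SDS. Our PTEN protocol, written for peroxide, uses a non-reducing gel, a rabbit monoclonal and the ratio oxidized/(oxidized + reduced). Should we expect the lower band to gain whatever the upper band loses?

Best answer: You're carrying a detector over to a potentially different product, and even close chemical relatives can lack what a detector needs. An enzyme that clips galactose off ordinary sugar chains, for example, misses it when it caps another galactose in zebrafish eggs.

Your antibody may be similarly choosy. In rat smooth muscle cells, S-nitrosocysteine can fade reduced PTEN without a matching oxidized band, probably by masking the epitope. If heart does this, your ratio will read low.

Quantify loss of the upper band versus untreated slices, normalized to total protein. Test the suspicion by splitting lysates into vehicle, 20 mM DTT and 20 mM ascorbate (30 minutes, 25°C, dark). A poorly detected disulfide should give restored signal with DTT alone.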